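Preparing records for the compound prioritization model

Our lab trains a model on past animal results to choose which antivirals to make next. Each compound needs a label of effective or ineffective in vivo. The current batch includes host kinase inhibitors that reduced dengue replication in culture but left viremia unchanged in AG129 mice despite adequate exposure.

1. Leave these compounds unlabeled for now. AG129 mice lack interferon receptors, which even a kinase inhibitor might need, so the model could learn false negatives.
2. Assay each at nontoxic concentrations in AG129 and wild-type primary macrophages. Such dependence is sparsely documented and must be checked.
3. Compare log10(vehicle titer / drug titer) between strains, using each strain's own vehicle control, because baseline growth differs.
4. Enter "ineffective" when both strains' cells respond, since the mice could have benefited. When only wild-type cells respond, withhold the record as unresolved.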